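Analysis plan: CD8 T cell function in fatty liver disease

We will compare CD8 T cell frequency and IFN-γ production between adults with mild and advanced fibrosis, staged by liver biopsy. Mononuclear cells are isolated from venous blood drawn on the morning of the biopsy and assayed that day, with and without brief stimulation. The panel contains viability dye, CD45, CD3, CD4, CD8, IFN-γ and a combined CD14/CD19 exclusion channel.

Excluding CD14 can bias measurements of CD8 T cells recovered from liver tissue or ascites, where some strong cytokine producers carry CD14 that appears to come from myeloid contact. Such specimens need a separate CD14 channel and a local check of the fraction affected, because laboratories report differing amounts. Our cells come from venous blood, where very few CD8 T cells carry CD14. The biopsy supplies only the fibrosis stage. We will therefore use the combined exclusion channel as designed.

We will select lymphocytes by scatter, followed by singlets, live cells and CD45-positive, dump-negative events. CD8 T cells will be defined as CD3-positive, CD8-positive and CD4-negative. The analyst will set gates without knowing the fibrosis stage.

For each participant, we will report CD8 cells as a percentage of T cells, together with unstimulated, stimulated and background-subtracted IFN-γ-positive percentages. Group differences will be estimated with confidence intervals, adjusting for age. No correction for the exclusion will be applied, and conclusions will refer to circulating cells.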